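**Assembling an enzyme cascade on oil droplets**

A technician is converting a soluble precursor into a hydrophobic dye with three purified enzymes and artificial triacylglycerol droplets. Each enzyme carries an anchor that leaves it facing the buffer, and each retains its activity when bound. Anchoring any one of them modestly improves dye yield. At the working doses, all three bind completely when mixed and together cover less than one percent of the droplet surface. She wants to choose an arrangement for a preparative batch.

Most people would first put all three enzymes on the droplets together, and here that is the right way to proceed.

Co-anchoring becomes risky when proteins have to share a limited surface, as they appear to on droplets inside yeast. An added fusion can then reduce the amount of the most useful one, so that several anchors give less product than one. That setting calls for screening single anchors and their orientations, beginning with the enzyme whose substrate is most hydrophobic.

In this emulsion, the enzymes occupy under a hundredth of the surface and remain fully bound in one another's presence. They are not displacing each other. Each fusion is also already known to be active and helpful, so no redesign is needed.

Mix the three enzymes with the droplets at the working doses, allow them to bind, add precursor and follow dye formation. Keep the ratio of enzyme to droplet area constant when scaling up. Since the payoff from co-anchoring varies between laboratories, check the yield against the best single-anchor value already recorded.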